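Why would an antibody fragment bind loose subunits of the HIV envelope protein, yet leave the three-part assembly bare in electron micrographs? Probably neighbouring subunits cover its site when the assembly is closed. Recognising a protein in one arrangement doesn't guarantee recognising it in another.

**Exercise**

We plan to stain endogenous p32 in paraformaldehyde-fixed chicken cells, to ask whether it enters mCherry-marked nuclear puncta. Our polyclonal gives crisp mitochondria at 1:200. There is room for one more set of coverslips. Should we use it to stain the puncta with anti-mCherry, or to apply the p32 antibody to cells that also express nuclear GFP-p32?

**Solution**

The target may be part of an assembly, where surrounding molecules can hide it from a probe. Mitochondrial p32 corresponds to the loose subunit, and p32 in puncta to the closed assembly, so recruited protein could be scored as absent. Such misses do occur, even with an antibody that stains nucleoplasmic p32 and cytoplasmic clumps, although poor penetration is as plausible a cause as covering.

Choose the second option. Anti-mCherry could enter and find its own site while every p32 site stays hidden. You need your antibody tested on your target in those puncta.

Use N-terminal GFP on p32 lacking about 75 initial residues, since full-length protein should go to mitochondria. Stain identically, detecting in far-red, and confirm that diffuse fusion is recognised. Trust an endogenous negative only if the antibody also picks out the green, marker-positive puncta. Otherwise, leave the question open.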